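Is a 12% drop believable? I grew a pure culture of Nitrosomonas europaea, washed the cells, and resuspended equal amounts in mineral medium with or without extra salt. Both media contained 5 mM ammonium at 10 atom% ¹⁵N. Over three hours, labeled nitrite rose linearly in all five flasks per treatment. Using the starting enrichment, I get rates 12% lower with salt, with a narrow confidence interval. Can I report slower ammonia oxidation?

Best answer: Dividing labeled product accumulation by ammonium's starting enrichment is standard, but it reads low when regenerated, unlabeled ammonium dilutes the tracer. In natural communities with small ammonium pools, unequal dilution can create a difference as large as yours.

Your flasks, however, hold a pure culture in 5 mM ammonium. Anything those cells release in three hours is negligible beside that pool, so the enrichment stays effectively constant. Keep your calculation, dividing the slope of excess ¹⁵N in nitrite by ammonium's initial excess ¹⁵N fraction, and report the slowdown with its confidence interval.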